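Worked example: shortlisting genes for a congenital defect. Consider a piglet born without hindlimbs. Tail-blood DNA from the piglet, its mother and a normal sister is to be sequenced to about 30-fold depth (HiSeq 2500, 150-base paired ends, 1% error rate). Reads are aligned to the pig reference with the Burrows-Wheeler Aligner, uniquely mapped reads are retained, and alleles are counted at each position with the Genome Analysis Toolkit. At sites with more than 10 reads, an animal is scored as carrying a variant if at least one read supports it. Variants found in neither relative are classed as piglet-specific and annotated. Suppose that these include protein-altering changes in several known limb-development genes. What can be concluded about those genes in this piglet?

I want to know how often this rule would call a variant where none exists. With 30 reads and 1% error, the chance of at least one wrong base at a position is 1 − 0.99³⁰, or about 26%. The relatives don't remove most of these, because their errors largely fall elsewhere. Both are error-free at a given position about 55% of the time, so roughly 14% of positions would be called piglet-specific.

Across about 2.5 billion bases, that gives me hundreds of millions of false variants, against a few dozen true new mutations. A gene with 1,500 coding bases would collect around 200, most of them protein-altering. Even if quality filtering cut errors tenfold, it would still collect dozens. Unique mapping doesn't fix miscalled bases, and greater depth gives a one-read rule more chances to fail. I would therefore expect hits in practically every gene, including every limb gene.

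I also notice that the father is missing. Even among real variants, most of those absent from the mother and sister would be ordinary paternal alleles that the sister didn't inherit.

I can conclude nothing about those genes from this list, not even that they are mutated. Treating the normal sister as the affected animal should produce an equally impressive set. I would call genotypes again with a likelihood-based method, requiring several good reads on both strands and allele fractions near a half or one. I would add the sire, retain recessive candidates for which the relatives are carriers, and confirm survivors by Sanger sequencing before treating them as candidates.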